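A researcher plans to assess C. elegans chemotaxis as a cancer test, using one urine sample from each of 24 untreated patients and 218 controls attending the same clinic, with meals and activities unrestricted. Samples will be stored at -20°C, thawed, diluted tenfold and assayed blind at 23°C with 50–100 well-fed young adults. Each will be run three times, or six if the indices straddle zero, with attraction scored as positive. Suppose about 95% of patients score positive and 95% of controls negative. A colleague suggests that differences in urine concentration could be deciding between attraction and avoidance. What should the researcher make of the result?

Your colleague's mechanism is reasonable, since worms can be attracted to an odour at one dose and avoid it at a higher one, and spot urine varies roughly tenfold in concentration. The question is whether that could produce this particular result.

For concentration to decide the sign, about 23 of the 24 patients would have to fall on one side of a threshold and about 207 of the 218 controls on the other. With meals, drinking and activity unrestricted, concentration should vary widely within both groups and overlap heavily between them. Cancer might shift the average somewhat, but these patients are untreated and attend the same clinic, so there is little reason to expect nearly complete separation. If hydration were controlling the response, many controls would attract worms and many patients would repel them, pulling performance towards chance. The observed accuracy is itself evidence that ordinary concentration differences don't dominate at this dilution. They could still explain a few errors or borderline indices, which can be checked by measuring creatinine or specific gravity in the stored samples.

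The other limitation is how far the numbers generalise. With 24 patients, one person changes sensitivity by about four percentage points, and the true value could plausibly be as low as roughly 80%. Even in this cohort, about 11 false positives would accompany 23 true positives, so only around two thirds of positive results would represent cancer. That proportion would be lower in general screening.

The researcher should take the result as real discrimination between these patients and controls, most plausibly reflecting a cancer-associated difference in urine odour composition. Overall urine concentration is an unlikely explanation and doesn't warrant discarding the result or redesigning the assay. The next step is validation in an independent cohort at the same tenfold dilution and with the same scoring rule.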